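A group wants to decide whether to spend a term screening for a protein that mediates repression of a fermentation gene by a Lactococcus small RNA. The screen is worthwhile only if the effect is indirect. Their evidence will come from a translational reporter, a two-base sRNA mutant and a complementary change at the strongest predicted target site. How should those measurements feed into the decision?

Start from what rescue requires. The mutant sRNA must regain enough of the contacts that produce repression. Mutating the sRNA damages every duplex that uses those bases, whereas editing the target repairs only one.

If two sites contribute, a single edit therefore leaves one matched to the mutant and one to the wild-type. The mutant may fail to repress while the wild-type keeps some effect, which resembles indirect regulation. Editing both gives the mutant both matches.

One overexpressed E. coli OxyS mutant does need both edits on nusG reporters. Two-site pairing is the probable explanation, and whether Lactococcus has similar cases is an open question.

It follows that a failed rescue cannot justify the screen. Confirm that the mutant accumulates, then seek another nearby match to the mutated segment, including upstream of the ribosome-binding site. Test unaltered, both singly edited and doubly edited reporters with empty vector and each sRNA. For each reporter, fold repression equals its empty-vector signal divided by its sRNA signal. If none switches specificity, keep indirect regulation among the candidates. If any does, accept pairing and drop the screen.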